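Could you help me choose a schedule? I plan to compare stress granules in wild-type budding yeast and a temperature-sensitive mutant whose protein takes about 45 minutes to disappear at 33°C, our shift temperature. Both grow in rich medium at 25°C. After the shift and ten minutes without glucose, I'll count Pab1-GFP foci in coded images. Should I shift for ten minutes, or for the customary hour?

Biased counting would be most people's concern, but coding the images takes care of that.

The choice turns on whether a preparation given to both strains dampens the response by itself, which would drag the control down and conceal a defect. An hour at 37°C can do this to glucose-deprivation granules, so shifts to that temperature are best kept brief.

Yours is to 33°C, though, where an hour is compatible with granule formation. Cutting it short would only risk leaving enough protein for the mutant to look normal. Take the full hour for both strains, wash into prewarmed glucose-free medium, and image at ten minutes.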